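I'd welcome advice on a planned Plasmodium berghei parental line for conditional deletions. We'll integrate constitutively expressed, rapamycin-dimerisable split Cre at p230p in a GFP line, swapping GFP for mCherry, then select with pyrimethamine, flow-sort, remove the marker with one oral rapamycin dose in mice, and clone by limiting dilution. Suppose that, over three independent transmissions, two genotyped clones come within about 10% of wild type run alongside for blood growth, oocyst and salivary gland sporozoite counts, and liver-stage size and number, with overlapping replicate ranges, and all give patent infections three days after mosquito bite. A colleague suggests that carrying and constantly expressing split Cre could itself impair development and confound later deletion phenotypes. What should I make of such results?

The useful detail is that the split Cre is constitutive, so your clones were already carrying and expressing it throughout the comparison. They have also been through one round of activation, when rapamycin removed the marker. Any burden from the cassette is therefore included in your measurements.

For your colleague's concern to matter, that burden would have to show as slower blood growth, fewer oocysts or sporozoites, smaller or fewer liver stages, or delayed patency. Two clones over three transmissions show none of these beyond replicate variation. Patency on day three is normal, and although it is a coarse measure, with a day's delay representing roughly a tenfold loss, your direct liver measurements agree with it. A cost of a few percent could go unseen, but it would be shared by the rapamycin-treated and untreated arms of each later deletion experiment.

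I would conclude that the line develops essentially normally through the life cycle and is a suitable parent. Go ahead and build the conditional deletions in either clone.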